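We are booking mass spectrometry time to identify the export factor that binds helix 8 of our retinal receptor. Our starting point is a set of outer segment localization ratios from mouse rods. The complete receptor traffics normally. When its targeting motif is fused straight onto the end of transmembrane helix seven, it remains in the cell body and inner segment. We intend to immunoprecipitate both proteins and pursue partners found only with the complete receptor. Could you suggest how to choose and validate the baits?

Your choice of baits depends on whether helix 8 is really required for export, and these ratios do not establish that. The fusion may also lack the basic residue that helps seat helix seven. That loss alone could cause retention in the endoplasmic reticulum (ER). Your partner lists would then differ largely because the baits occupy different compartments.

Begin by inspecting the junction for a deleted native lysine or arginine. If the basic flank is present, move on to other folding or export explanations.

If it is absent, postpone the booking and make four receptors without helix 8. Give one no addition, one the motif, one the basic residue, and one both. Export only with both would suggest a masked motif and show that some exit is possible without helix 8. Include a neutral-residue version of the combination to distinguish charge from spacing. Add helix 8 and its lipid anchor in further, separate constructs.

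Label every candidate with a small N-terminal epitope, as a fluorescent fusion at the cut could hide instability. Score background-corrected outer segment signal over whole-cell signal, averaging cells within each mouse. Measure full-length, untargeted and ER-resident standards too. Expect about half of an untargeted protein to arrive by default in wild-type rods, so a score below that can indicate escape without demonstrating sorting.

For glycosylated baits, confirm exit through endoglycosidase H resistance, using PNGase F to mark complete deglycosylation. Images can confuse ER with neighboring plasma membrane. Then repeat with all standards in rods lacking the native receptor, where much of the apparent delivery may disappear.

If helix 8 still improves trafficking, compare baits with and without it that both retain the basic residue and motif and both leave the ER. Evidence for the junction effect is limited to partial rescue in one receptor, so let these controls determine whether the proteomics goes ahead.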